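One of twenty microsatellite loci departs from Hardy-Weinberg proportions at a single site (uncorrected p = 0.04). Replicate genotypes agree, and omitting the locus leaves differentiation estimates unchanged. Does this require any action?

No, keep the locus and carry on. With twenty loci tested at 0.05, you expect about one significant result per site by chance, and p = 0.04 would not survive correction for multiple testing. A faulty locus would usually depart at several sites, and your checks already show that the genotypes are repeatable and the conclusions don't depend on it.

For the write-up, just report:

- The number of tests and the correction applied, such as Holm's method.
- The single nominal departure, which is not significant after correction.
- The agreement between replicates and the unchanged differentiation estimates without that locus.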